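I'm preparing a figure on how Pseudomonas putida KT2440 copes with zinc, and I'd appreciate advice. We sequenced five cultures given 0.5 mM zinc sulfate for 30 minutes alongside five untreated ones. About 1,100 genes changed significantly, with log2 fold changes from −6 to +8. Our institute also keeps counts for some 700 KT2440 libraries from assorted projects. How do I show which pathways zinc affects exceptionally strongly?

Those archived libraries are the key, assuming they span many conditions. They tell you each gene's customary variability, or transcriptional plasticity (TP). Without that baseline, your figure would highlight changeable pathways and underplay constrained ones.

Clean the archive first. Discard genes below 150 bp, then compute TMM-normalized RPKM. Remove genes silent in over 1% of libraries or in the bottom 1% for Shannon diversity, along with libraries where over 5% of genes are silent.

On the log2(RPKM + 1) scale, draw a first-degree LOESS curve through standard deviation versus mean, with span 0.7. Then TP = observed SD − fitted SD + average fitted SD.

Now remove TP's influence from the zinc response. Significant induced and repressed genes each get their own curve of log10|LFC| versus log10(TP), with span 0.5. Calculate sign(LFC) × (10^e + 10^m) from the residual e and the curve's mean fitted value m, and use it for preranked enrichment.

Confirm that score magnitude no longer follows TP and that known regulons look more uniform. Display raw and Wald-ranked results alongside, because an advantage over Wald statistics remains untested.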